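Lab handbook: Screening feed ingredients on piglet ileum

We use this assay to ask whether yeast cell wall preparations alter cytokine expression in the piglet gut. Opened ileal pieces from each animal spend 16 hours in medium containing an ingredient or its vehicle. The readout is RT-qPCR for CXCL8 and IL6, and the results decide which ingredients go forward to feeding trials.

Cultured ileum sheds villi, along with their epithelial and immune cells. These fragments may hold all the measurable induction, so extracting only the explant can make an active ingredient look inert. The evidence comes from limited mouse work, so pilot these steps in pig.

1. Match treated and vehicle pieces within each piglet for Peyer's patch content, because villi from patch-bearing tissue may react more strongly.
2. Chill the finished plate, remove each explant, and rinse it gently with cold PBS. Keep the rinse, which carries loose villi.
3. Combine it with all the medium and a well rinse, using a wide-bore tip so that fragments pass through.
4. Centrifuge at 4 °C, initially at 500 × g for five minutes. Check recovery microscopically and spin longer if villi remain suspended.
5. Lyse the pellet promptly and homogenize the explant in another tube, since wall RNA would dilute a villus response.
6. Compare pellet RNA yield and integrity across treatments, which could alter shedding.
7. Report 2^−ΔΔCq by fraction and patch status, counting piglets as replicates.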